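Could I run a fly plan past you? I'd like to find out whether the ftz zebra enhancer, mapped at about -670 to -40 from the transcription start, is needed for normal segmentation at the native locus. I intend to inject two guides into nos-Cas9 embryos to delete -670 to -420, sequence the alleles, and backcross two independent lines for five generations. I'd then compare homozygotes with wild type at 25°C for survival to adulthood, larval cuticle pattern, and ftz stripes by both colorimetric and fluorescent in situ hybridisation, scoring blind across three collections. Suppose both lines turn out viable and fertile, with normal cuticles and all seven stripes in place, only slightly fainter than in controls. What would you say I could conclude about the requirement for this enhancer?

I start by lining up the coordinates. The enhancer spans about 630 bp, and your deletion removes 250 bp, leaving roughly 380 bp, from -420 to -40, beside the promoter. Your stains report total ftz RNA from whatever regulatory DNA remains, while cuticles and survival report whether that output is sufficient.

What would I see if the enhancer were essential, but its proximal part could do most of the work? I would see seven slightly fainter stripes and healthy flies, exactly your result. That is quite plausible, because about 60% of the element survives, and such enhancers commonly spread their activity across many partly redundant binding sites. Sequencing, backcrossing and a second line cannot resolve this, since both lines retain the same segment.

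What if the enhancer were wholly dispensable? The upstream autoregulatory element and other ftz stripe enhancers might sustain expression, giving the same picture. Your readouts cannot tell me which DNA is supplying the remaining activity.

I would conclude only that -670 to -420 is unnecessary for viability, fertility and normal segmentation at 25°C, although it probably contributes to expression level. Whether the zebra enhancer itself is required remains open. To test that, I would move the proximal guide and delete the full -670 to -40 interval, using a repair template to preserve the TATA box and transcription start. I would check by sequencing that the core promoter is intact, since damaging it could mimic an enhancer requirement, and then repeat your comparisons with the partial deletion alongside.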